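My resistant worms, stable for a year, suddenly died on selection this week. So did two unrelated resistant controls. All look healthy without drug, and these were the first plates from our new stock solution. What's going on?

The new stock is almost certainly the problem, and my best bet is that the plates contain more active drug than before. Three unrelated strains won't lose resistance in the same week, but resistance can be overwhelmed by a high enough dose.

Check the preparation first: the mass weighed, final volume, units and volume added per litre. Look especially for a tenfold slip, or a more concentrated stock used with the old recipe. If the arithmetic holds, compare the bottles. A new lot or salt form can differ in potency, particularly with G418, which should be dosed by the active fraction on its certificate. Your old stock may also have weakened, so that a dose you optimized with it is now too harsh. Either way, retitrating will fix it.

The next possibility is the wrong compound or solvent, or a badly off pH, all of which call for remaking the stock. Less likely, something else went wrong in that plate pour, which is worth considering if your drug-free plates came from another batch.

To separate these, pour one batch of agar and split it into no drug, solvent only, old or independently prepared stock at the usual dose, and suspect stock at one, one half, one quarter and one tenth of the usual dose. Put similar numbers of synchronized resistant and wild-type larvae on separate plates of each, and score at your usual time.

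If diluted stock spares resistant worms while killing wild type, you have an overdose. If both die at the same doses, suspect the wrong compound or a toxic contaminant. Death without drug points to the solvent or medium. If an independent stock from the same powder also fails, borrow working plates and order another lot.

Meanwhile, set the suspect plates aside and maintain the strains without drug, freezing any you haven't backed up. If resistance is on an extrachromosomal array, pick marker-positive animals so you don't lose it while selection is off.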